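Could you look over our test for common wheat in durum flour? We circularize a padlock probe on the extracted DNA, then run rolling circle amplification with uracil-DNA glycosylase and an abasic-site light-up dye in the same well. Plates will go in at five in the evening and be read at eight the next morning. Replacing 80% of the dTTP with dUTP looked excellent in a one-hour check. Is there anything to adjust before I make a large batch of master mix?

Hold off on the batch, because about 1% dUTP is a better starting point overnight. High fractions lead for roughly 100 minutes, but those under about 2% tend to finish brighter, so your check probably favored the wrong mix. Run 0, 0.5, 1, 2, 10 and 80% dUTP, keeping dUTP plus dTTP constant, and follow all fifteen hours. Subtract the 0% signal and choose by the morning reading. Go lower if 0.5% wins, then repeat the best fraction and its neighbors. These figures rest on limited evidence, so let your own plate decide.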